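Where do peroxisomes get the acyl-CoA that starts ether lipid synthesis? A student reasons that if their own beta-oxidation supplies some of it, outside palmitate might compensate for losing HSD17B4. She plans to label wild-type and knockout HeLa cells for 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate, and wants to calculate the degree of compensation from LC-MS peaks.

Begin with one peak. Its area scales with analytical recovery and cell material, so define N = area / (same-class standard area × protein). Some signal exists without labeling, so L = N − N(vehicle without heptadecanol).

The alcohol reaches two classes, giving one L for the phosphatidylethanolamine PE(O-39:7) and another for the phosphatidylcholine PC(O-37:4). They would be interchangeable if palmitate multiplied both by the same factor. It does not. Knockout PE recovers almost entirely while PC holds still, and wild-type PC drops markedly while PE slips slightly. PC alone would thus hide the compensation and suggest a blocked pathway, and a sum would blend the responses. Even the knockout-to-wild-type PC ratio rises merely because its denominator falls.

Why do the classes part ways? The cause is unknown. Palmitate increases palmitoyl-containing non-ether PC, which might displace other PC species in wild type, but the analysis is the same whether or not that is right.

For each L separately, she should compare supplemented knockout with unsupplemented knockout and both wild-type conditions, and present recovery in PE alone as rescue of ether PE.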